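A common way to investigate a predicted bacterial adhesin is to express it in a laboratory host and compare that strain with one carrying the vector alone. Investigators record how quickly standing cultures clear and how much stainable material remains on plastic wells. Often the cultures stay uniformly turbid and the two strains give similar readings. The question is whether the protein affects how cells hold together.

Such readings cannot exclude cohesion that develops only after close contact, because neither assay forces cells together. To test for it, centrifuge equal volumes of equally dense cultures and roll the tubes gently under identical conditions, with the supernatant retained. The pellet must start intact, since its breakup is the measurement. Sample the upper liquid over roughly two hours and compare areas under the OD600 curves from at least three independent experiments. A reduced area indicates slower dispersal, which suggests stronger cell associations without proving direct binding.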